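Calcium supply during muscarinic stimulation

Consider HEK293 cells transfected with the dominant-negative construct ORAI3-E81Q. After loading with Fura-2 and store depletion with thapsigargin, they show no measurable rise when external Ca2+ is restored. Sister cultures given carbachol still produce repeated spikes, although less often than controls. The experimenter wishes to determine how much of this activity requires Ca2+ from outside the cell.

The add-back cannot settle this question, because influx below Fura-2's detection limit appears sufficient to keep stores firing. Complete block must be established in the oscillation assay itself.

Image mutant, control and ORAI triple-knockout cells in parallel in 2 mM Ca2+, at an agonist dose that makes most controls oscillate. Gd3+-blocked cells can replace the knockouts. Then apply 5 µM Gd3+ to the mutant cells. If spiking ceases, it probably depended on residual entry. End with thapsigargin to relate individual responses to maximal entry.

Report oscillating, plateau and nonresponding fractions for each coverslip, together with frequency among oscillators, since partial inhibition can convert plateaus into spikes. Where responses run down, repeat with 1 mM Gd3+ to block both entry and extrusion. Renewed oscillation indicates intact release and reuptake.

The outcome depends on the mutant and its host. ORAI1-E106Q, for example, may spare oscillations in HEK293 cells while largely abolishing them in HSG salivary cells. The small influx has not been measured directly, so repeat these controls for each cell type and agonist.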